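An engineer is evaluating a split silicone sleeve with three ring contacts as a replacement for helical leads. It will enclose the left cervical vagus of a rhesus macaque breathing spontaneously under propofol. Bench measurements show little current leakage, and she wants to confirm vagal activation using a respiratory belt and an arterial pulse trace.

A sleeve concentrates current on everything inside it. Because the rhesus sympathetic trunk can hug the vagus or share its epineurium, good insulation cannot prevent both being stimulated. Therefore, separate the trunk under magnification, opening any common covering without injuring fascicles, and leave it outside the sleeve.

Respiratory slowing lags by about 15 seconds, so verify with 30-second trains, seeking repeated falls exceeding 20% with little pulse change. Sympathetic drive accelerates the heart, so tachycardia warrants inspection and reseating. Existing evidence is sparse and concerns helices, so determine this sleeve's threshold by increasing current gradually.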